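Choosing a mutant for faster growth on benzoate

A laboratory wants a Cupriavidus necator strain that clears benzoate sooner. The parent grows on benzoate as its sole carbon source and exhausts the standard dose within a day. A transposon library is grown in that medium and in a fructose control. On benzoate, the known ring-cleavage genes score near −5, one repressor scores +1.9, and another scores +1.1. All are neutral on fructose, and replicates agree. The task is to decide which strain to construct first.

A hurried decision that the two repressors must be removed together would add strains that these data do not call for. That precaution belongs to selections on a compound the parent cannot use. With nearly every mutant arrested, slight growth produces spectacular enrichment, and the winner may remain limited by a second repressor whose own score is small.

In this example the parent consumes benzoate within a day. Uptake, ring cleavage, and downstream metabolism are thus all active without any deletion. The strongly negative enzyme scores fit this picture, because those mutants fell behind a majority that was multiplying. A positive score accordingly has its ordinary meaning of an advantage over cells that already grow.

The standard procedure applies. Construct an in-frame deletion of the repressor scoring +1.9. Inoculate replicate cultures of mutant and parent at equal density, and follow growth and benzoate concentration over time. Because an advantage in a pool does not always carry over to pure culture, adopt the mutant only if it clears benzoate sooner when grown alone.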